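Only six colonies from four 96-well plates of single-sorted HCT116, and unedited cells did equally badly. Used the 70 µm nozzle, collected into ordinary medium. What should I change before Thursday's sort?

Switch to the 100 µm nozzle at about 20 psi and collect into richer medium. HCT116 normally clone well, so with unedited cells failing too, I'd suspect sorting stress first, then drops missing the wells, then poor recovery conditions.

1. Start with cells at 50 to 70% confluence. Detach gently with Accutase, filter, and sort within an hour in PBS with 2% FBS and 25 mM HEPES. Use a viability dye, singlet gates, single-cell mode and a low flow rate.
2. Check alignment by sorting onto a plate lid, including the corner positions.
3. Prefill wells with 150 to 200 µl of warm McCoy's 5A, half of it conditioned, with 20% final FBS. Start conditioning now, harvesting from a subconfluent flask after 24 to 48 hours and filtering at 0.22 µm.
4. Return each plate to the incubator immediately, since medium quickly turns alkaline in air. Fill the outer wells with PBS, leave for a week, and score at days 10 to 14.

On Thursday, also hand-plate the same suspension at 0.5 cells per well. If only that plate grows well, the sorter is responsible, and you have backup clones, though you'll need to confirm their single-cell origin. If both fail, check the serum lot, incubator and mycoplasma status, then seed a few hundred cells per 10 cm dish and pick isolated colonies.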